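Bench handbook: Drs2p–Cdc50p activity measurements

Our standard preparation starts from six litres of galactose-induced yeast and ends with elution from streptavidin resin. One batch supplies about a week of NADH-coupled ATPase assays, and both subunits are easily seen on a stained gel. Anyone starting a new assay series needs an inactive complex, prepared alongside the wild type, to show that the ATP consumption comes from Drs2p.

A flat trace from six litres of D560N would look like proof, yet the cuvette might contain hardly any complex. Mutating this phosphorylated aspartate sharply lowers expression of Drs2p and Cdc50p, and contaminants that travel with them are depleted too.

1. Use E342Q. This dephosphorylation mutant is inactive but keeps Cdc50p and purifies in wild-type amounts. Reserve D560N for work requiring no phosphoenzyme.
2. Blot both subunits in small parallel cultures, loading equal membrane protein. Purification changes cannot recover protein already missing here.
3. Compare pilot eluates from equal culture volumes with diluted wild type. Matching the Drs2p loads would conceal a shortage.
4. Divide six litres by r, the mutant-to-wild-type ratio of yields per litre, to size the culture. Measure r yourself, since the evidence provides no fold value.
5. Assay with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present. The difference is the complex's activity and should vanish in E342Q.
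6. Compare backgrounds per volume of identically prepared eluate. Concentrating a scarce mutant could multiply its background by about 1/r.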